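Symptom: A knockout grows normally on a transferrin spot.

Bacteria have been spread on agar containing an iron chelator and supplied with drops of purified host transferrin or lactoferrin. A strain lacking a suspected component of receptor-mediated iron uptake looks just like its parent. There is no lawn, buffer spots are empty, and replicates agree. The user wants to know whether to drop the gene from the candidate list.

The customary setup uses the least chelator that eliminates the lawn, but this can leave receptor-independent growth intact where the protein sits. Even a receptor deletion may then look healthy. Iron release from transferrin is the likely, though unconfirmed, cause, and size-exclusion purification is no remedy.

Diagnosis: Put a known receptor-null strain through the identical assay. If it grows, the candidate's result is uninformative.

Correction: Compare that strain with wild type over 10–50 µg/ml Desferal. Use only levels giving no growth of the null and vigorous growth of wild type. Establish these separately for transferrin and lactoferrin, then repeat the knockout at the lowest and highest usable levels on each, with the null alongside. Recalibrate whenever the strain, medium or protein dose changes.

Interpretation: Drop the candidate if it still grows normally. If it fails wherever the null fails, a required role remains plausible. If it fails only under the strongest chelation, or struggles on both proteins, suspect an indirect effect, since severe restriction can make accessory genes seem essential. Confirm with complemented strains and double mutants.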